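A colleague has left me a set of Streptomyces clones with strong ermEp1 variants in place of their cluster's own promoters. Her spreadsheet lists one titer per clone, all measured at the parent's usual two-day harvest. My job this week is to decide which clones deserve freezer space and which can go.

I should keep them all until I have followed production for longer. Such promoters can delay onset by about half a day and prolong accumulation by days, so her early harvest may underrate good clones. I will rescreen near 90 h, then sample promising clones and the parent in triplicate every 12 h for at least 96 h, continuing to a plateau. Extra samples between 12 and 30 h will check the delay, for which evidence is limited. I will select on each clone's peak titer, since promoter strength guarantees neither early production nor balanced operons.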